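## When a toxic dose still misses a genotoxin

In the hen's egg micronucleus test, a reproducible negative tested up to strong toxicity (viability below 40%) is usually accepted, because toxicity proves exposure. Yet that negative can be false. Benzo[a]pyrene given on day 8 is strongly toxic at about 0.03 mg/egg and tests negative. On day 9, eggs can tolerate roughly ten times as much and show a clear increase in micronuclei by day 11.

Potassium dichromate is tolerated at about twice the dose on day 9 and increases micronuclei dose-dependently, whereas day-8 dosing detects it inconsistently. The likely reason for these misses is that day-8 toxicity caps the dose too low, although embryo age or the shorter sampling interval could also explain the improvement.

The day-9 improvement rests on single follow-up experiments with these compounds in White Leghorn eggs, and it isn't established for other genotoxins or strains. Day 8 remains the right starting point, since it detects many genotoxins at 1 mg/egg or less.

## Dose once, a day later

If strong toxicity occurs below about 1 mg/egg without increased micronuclei, retest with a single day-9 dose and sample on day 11. That cutoff is a rule of thumb. The retest detects both compounds above, while eugenol, p-nitrophenol and resorcinol, which are negative in vivo, test negative. Its false-positive rate across other chemicals isn't established.

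Use a single dose instead of dosing on days 8, 9 and 10. Repeated dosing can deliver more compound without improving detection.

## Setting the day-9 dose

Check the schedule in your own eggs. Within one batch, give separate groups benzo[a]pyrene at its day-8 limit on day 8, the same dose on day 9, and ten times that dose on day 9. Score coded day-11 slides against solvent controls.

A positive only at the high dose shows that dosing later isn't enough without also raising the dose. Positives in both day-9 groups, with a day-8 negative, show that timing itself matters. If day-9 dosing gives only deaths or no response, calibrate the schedule locally before trusting its negatives.

For your own compound, repeat range-finding on day 9, stepping up from its day-8 limit to the highest dose that leaves at least 40% of eggs viable. Whether dose or timing is responsible, when toxicity caps a day-8 negative below about 1 mg/egg, run the single day-9 retest before calling the compound negative.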